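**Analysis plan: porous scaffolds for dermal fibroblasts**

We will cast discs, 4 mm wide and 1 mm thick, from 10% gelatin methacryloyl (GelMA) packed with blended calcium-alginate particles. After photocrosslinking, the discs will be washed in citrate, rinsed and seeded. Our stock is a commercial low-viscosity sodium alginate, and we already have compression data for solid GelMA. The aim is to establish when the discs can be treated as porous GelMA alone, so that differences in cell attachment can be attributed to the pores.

Shorten the alginate before making particles, and accept discs on the basis of internal fluorescence. Citrate removes calcium without cutting the polymer, and stock chains of around 170 kDa can remain after two days, probably held by the GelMA network.

**Preparation.** We will stir a covered 20 mg/mL solution at 80 °C for three days, targeting about 16 kDa, then dialyze at a 3.5 kDa cutoff and freeze-dry. Pilot discs will contain fluorescein-labeled alginate, either shortened or undegraded.

**Primary readout.** Discs will be imaged at fixed settings before and after 48 hours at 37 °C in phosphate-buffered saline containing 55 mM citrate. A preparation passes if signal at the disc center falls to background. Otherwise, we will extend the leach and check chain length by gel permeation chromatography.

**Other readouts.** Modulus will not count toward acceptance, because partly leached gels also soften. Pore interconnection will be assessed separately.

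**Limits.** Support for this approach is qualitative and findings differ among laboratories, so our pilot must pass before seeding. Passing will not exclude trace residue.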